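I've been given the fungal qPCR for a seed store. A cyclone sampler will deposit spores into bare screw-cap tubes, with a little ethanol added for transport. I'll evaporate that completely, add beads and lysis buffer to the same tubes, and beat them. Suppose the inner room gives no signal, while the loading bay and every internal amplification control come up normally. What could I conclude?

A negative from a dried solvent residue makes me ask whether the sample ever reached the extraction. Moving a catch off its collector creates opportunities for loss, and loss reads as absence. When spores are soaked off adhesive film with ethanol and the film is discarded, the whole signal can vanish, for reasons nobody has established.

But that route involves a discarded surface, a transfer and glue, and mine has none of them. The collecting tube is the beating tube. Spores don't evaporate, so they will still be there when the beads go in, and ethanol is an ordinary preservative for DNA samples.

I can read the result in the usual way. The loading bay would show that the procedure detects fungi, and the internal controls would argue against inhibition. I'll run it as planned, and would report the inner room as below detection for the volume of air sampled.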